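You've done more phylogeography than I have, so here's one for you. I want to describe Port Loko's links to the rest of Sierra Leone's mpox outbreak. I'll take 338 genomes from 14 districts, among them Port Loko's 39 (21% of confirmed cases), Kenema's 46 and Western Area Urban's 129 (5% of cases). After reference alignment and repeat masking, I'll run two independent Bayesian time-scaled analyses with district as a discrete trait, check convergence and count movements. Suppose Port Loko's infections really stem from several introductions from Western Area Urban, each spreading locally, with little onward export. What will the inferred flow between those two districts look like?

My first concern is uneven sequencing, because a discrete trait model treats tip locations as evidence about ancestral locations. Port Loko is sampled about four times as intensively as Western Area Urban, which could pull ancestors into Port Loko and make it look like a source. But the model sees genome counts, and Western Area Urban still leads by 129 to 39. To reverse the flow, Port Loko's sequences would have to dominate the deeper branches. Under your scenario, I'd expect them to form separate clusters nested within Western Area Urban's diversity, so denser sampling mostly fills out those clusters.

I also wonder about resolution, since mpox genomes from a short outbreak can be identical. APOBEC3 editing should supply enough mutations to mark many local chains, but with only 5% of source cases sequenced, closely related introductions may merge. That would trim the count without changing the dominant direction.

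So I expect you to recover the true pattern: well-supported flow from Western Area Urban into Port Loko, with several introductions followed by local spread and few movements back. I'd report the jump counts with their credible intervals, treat the number of introductions as a probable minimum, and read little into an occasional weakly supported reverse jump.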